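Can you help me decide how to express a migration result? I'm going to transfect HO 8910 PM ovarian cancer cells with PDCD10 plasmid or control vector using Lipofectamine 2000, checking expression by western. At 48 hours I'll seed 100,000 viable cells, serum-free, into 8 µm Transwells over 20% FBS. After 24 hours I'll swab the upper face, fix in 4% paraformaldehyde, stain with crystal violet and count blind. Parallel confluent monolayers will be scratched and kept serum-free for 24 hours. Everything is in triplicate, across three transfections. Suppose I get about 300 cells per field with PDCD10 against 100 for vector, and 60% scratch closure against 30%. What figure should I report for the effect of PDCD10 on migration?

Let's put the two ratios on the board: 300 over 100 is threefold for the Transwell, and 60 over 30 is twofold for the scratch.

Could extra division produce those? To triple the Transwell count through growth alone, we need about 1.6 additional doublings within 24 hours. Growth during the first 48 hours doesn't count, because we reseed equal viable numbers. If control cells double roughly daily, PDCD10 cells would need to double about every nine hours, despite starting without serum. That is implausible. Even a generous 20 to 30% growth advantage would leave roughly a 2.3- to 2.5-fold effect. In the scratch, confluence and serum withdrawal restrain division further, so growth is unlikely to explain twice the closure. A parallel 24-hour cell count would size any small contribution.

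Should we worry that the ratios differ? The Transwell measures cells attaching and squeezing through pores towards serum, whereas the scratch measures a sheet advancing and cannot exceed 100% closure. We wouldn't expect matching numbers, and averaging them would have no physical meaning.

So we report that PDCD10 overexpression increased Transwell migration about threefold (300 versus 100 cells per field) and scratch closure about twofold (60% versus 30%, or 30 percentage points), both at 24 hours, with uncertainty calculated across the three transfections. If we need one headline figure, we use the threefold increase and name it as the Transwell result, with the scratch as supporting evidence.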